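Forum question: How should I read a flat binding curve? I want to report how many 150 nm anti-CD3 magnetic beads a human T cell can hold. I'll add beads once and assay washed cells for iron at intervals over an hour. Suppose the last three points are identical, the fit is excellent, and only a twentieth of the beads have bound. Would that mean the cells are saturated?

Best answer: Calling that saturation could understate capacity two- to threefold. Binding can flatten that far short with nearly all the beads unbound. This is known for one 150 nm product on T cells and monocytes, so test yours. Try a doubled dose, and separately give plateaued cells fresh beads for 30 minutes, with antigen-negative controls for background. Accept your plateau only if neither adds anything. Otherwise, keep pelleting and adding beads, which works, though it isn't known to beat one equally long incubation with the same total dose. Report the load that further rounds no longer raise.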